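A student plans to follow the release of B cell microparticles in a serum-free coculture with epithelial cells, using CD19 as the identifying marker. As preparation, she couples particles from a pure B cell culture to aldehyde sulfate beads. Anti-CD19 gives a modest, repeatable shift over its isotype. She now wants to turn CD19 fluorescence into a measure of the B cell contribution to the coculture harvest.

**Can she start calibrating?**

No. Antibodies can stain antigen-free particles above isotype and particle-free controls, so epithelial particles might also register.

**Which comparison must come first?**

She should apply the same antibody to equal amounts of identically processed particles from confirmed CD19-negative cells, including her epithelial line. The B cell excess must consistently surpass the variation among negative preparations.

**What do the beads require?**

She should stain blocked, particle-free beads, because blocking may fail. If background persists, she can try staining and washing before coupling, retaining negative particles either way.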